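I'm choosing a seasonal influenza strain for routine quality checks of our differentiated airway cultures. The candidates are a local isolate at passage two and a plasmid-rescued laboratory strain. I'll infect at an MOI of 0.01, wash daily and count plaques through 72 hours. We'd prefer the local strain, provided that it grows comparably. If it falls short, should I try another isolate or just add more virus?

Your candidates were prepared differently, and you will be dosing each by its advertised activity alone. Biological preparations often contain other activities, which vary with the source and get attributed to the name on the tube. Sugar analysts meet this with a kidney enzyme used to remove fucose. A trace of a second enzyme probably clips a different sugar, so that chains with no fucose are scored as having it.

In your tubes, the unmeasured activity would come from defective interfering particles. They make no plaques, but compete with intact virus and can induce interferon. If the isolate carries more of them, you could discard a perfectly suitable strain. A larger inoculum would put them into more of the infected cells.

Try less virus first. Even at 0.01, a twice-passaged isolate can underperform a rescued strain that it equals at 0.001, although the evidence is thin and the particle explanation is inferred. Test both candidates at 0.001, 0.01 and 0.1 on three or more inserts each from the same batch, and base your choice on 0.001. A shortfall restricted to the upper doses probably reflects the stock. Before abandoning that strain, repeat 0.001 and 0.1 with an independently prepared stock, which should close the gap if the first was at fault.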